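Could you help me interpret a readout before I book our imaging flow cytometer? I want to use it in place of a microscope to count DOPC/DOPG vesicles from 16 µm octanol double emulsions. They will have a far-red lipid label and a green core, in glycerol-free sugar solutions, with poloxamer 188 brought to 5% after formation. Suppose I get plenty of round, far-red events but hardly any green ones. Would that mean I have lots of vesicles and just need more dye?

What stands out is the rise to 5% poloxamer with no glycerol present. Droplets like yours can almost all rupture as their octanol separates. The leftover oil carries lipid label, so your round events could well be oil drops, and extra dye would not fix that. The outcome is not the same in every lab, and the reason is unknown, so I would proceed as follows.

First, make two small samples, one at 5% and one at 0.1% w/v, using the same addition step.

Next, look at each on a slide before it enters the cytometer. Free oil and very few vesicles against a green background mean that they have already burst. On the instrument, gate for green interiors, then use the images to separate thin, even rims from rims bearing an oil cap. Only the former count as finished.

If both samples burst, check osmolarity and handling. If 5% gives plenty of finished vesicles, carry on with it.

If only 5% bursts, replace the preparation as a whole, since the working alternative alters both dose and delivery. Dissolve 2:1 DOPG:DOPC at 25 mg/mL in octanol. Enclose 0.5 M sucrose with 0.02% poloxamer, and surround it with 0.5 M glucose with 0.1%. Keep both salt-free at pH 7.6, and omit the later addition. Give the droplets about 30 seconds at around 1 mm/s in a dewetting channel whose height is their diameter divided by 1.2.

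Finally, watch the capped population, since separation can stall at the lower level. Reducing the confined flow speed, adding lipid or enriching DOPG helps it finish. Spinning at 2,000 × g for a minute recovers some samples and slightly broadens their sizes. Then rerun the cytometer and report the green, cap-free events as your vesicle count.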